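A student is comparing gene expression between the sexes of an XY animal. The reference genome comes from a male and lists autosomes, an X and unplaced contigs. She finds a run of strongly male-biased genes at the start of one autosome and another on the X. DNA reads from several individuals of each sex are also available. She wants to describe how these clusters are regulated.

**1. What could she get wrong by writing this up immediately?**

She could report sex-specific regulation of genes that females lack. The reference animal carried a Y, and megabases of it may have been incorporated into other chromosomes. Expression alone cannot distinguish a silent gene from a missing one. Checking average X coverage would not help, because the chromosome can show about twofold female depth overall while containing a male-only block.

**2. How should she establish what each sex carries?**

She should first normalise each individual's DNA depth to its autosomal depth. Next, she should plot depth by sex along every chromosome, enlarging the windows until autosomal ratios are steady. Each unplaced contig gets one average, unless it has too few sites to judge. Sites with zero coverage must stay in, since absence from females is the signal.

She then computes S = 1 − (mean female depth / mean male depth). As starting rules, scores below −0.5 indicate X-specific sequence, and scores from −0.5 to 0.5 indicate autosomal or pseudoautosomal sequence. Scores above about 0.7, meaning female depth under 30% of male depth, mark Y candidates, with those above 0.95 being strong. She should adjust these limits to the peaks in her histogram and leave intermediate values unclassified.

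**3. If both clusters score highly, what follows, and what remains uncertain?**

She should check that every male has coverage, every female has much less, and any expression is confined to males. Known Y sequence provides a positive control. In most mammals she can find Sry by homology, even if her tissue does not express it. After confirming the candidates by male-specific PCR, she should exclude them from X and autosomal comparisons and repeat her analysis.

Depth will not tell her where the blocks lie on the Y. Nor does it clear every other region, because a sizeable minority of Y fragments can fail the cutoff, and young sex chromosomes may score near zero.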